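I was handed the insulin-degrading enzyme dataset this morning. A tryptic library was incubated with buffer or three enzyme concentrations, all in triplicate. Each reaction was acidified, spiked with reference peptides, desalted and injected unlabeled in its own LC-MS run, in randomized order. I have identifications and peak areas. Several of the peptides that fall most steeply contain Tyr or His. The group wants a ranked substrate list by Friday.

Those Tyr and His peptides make me think briefly of TMAB-NHS labeling. When each reaction gets a separate tag preparation, impurities can iodinate these residues and cyanylate Cys, so the parent peak shrinks in certain channels without any cleavage. With data like that, I would leave out every peptide containing any of the three.

These samples went into the instrument unlabeled, however. They never met a tagging reagent, so that source of loss is absent. Removing the peptides would only throw away useful data, perhaps including the best substrates. They stay in.

I'll do the ordinary analysis. First I'll check peak integration and retention time alignment, then scale each run to the reference peptides. For each concentration, I'll calculate cleavage as 1 − mean enzyme area / mean buffer area. A loss of 60% or more at the highest concentration makes a good substrate, and 20–60% makes a weak one, as long as the replicates agree and the loss tracks concentration. Peptides that rise go on a separate list of likely products.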